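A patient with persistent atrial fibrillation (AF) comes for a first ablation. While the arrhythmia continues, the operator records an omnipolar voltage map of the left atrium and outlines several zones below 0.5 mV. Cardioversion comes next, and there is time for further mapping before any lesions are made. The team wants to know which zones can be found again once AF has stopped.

Record two bipolar maps after cardioversion, paced at 600 ms and then 250 ms, with the same catheter, settings, pacing site and point density.

The reason lies in how voltage arises. An electrogram is large when neighbouring fibres activate nearly together. Some tissue manages this after a long recovery, but conducts slowly and gives small signals when beats crowd together. Low voltage in AF can therefore reflect a constant abnormality, a rate-dependent one, or disorganised activation.

Slow pacing removes the last two causes at once, so it cannot distinguish them. Fast pacing restores the rate while keeping activation organised. Expect most zones that vanish at 600 ms to return.

Pairing points within 3 mm then gives three classes. Zones below 0.5 mV at 600 ms are fixed, those below it only at 250 ms are functional, and those normal at both are unconfirmed. The reproduced fraction is (fixed + functional) / all AF zones assessed at both rates.

Require 1:1 capture, and pause if blood pressure falls. Reproducing a zone neither proves fibrosis nor justifies ablating it.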